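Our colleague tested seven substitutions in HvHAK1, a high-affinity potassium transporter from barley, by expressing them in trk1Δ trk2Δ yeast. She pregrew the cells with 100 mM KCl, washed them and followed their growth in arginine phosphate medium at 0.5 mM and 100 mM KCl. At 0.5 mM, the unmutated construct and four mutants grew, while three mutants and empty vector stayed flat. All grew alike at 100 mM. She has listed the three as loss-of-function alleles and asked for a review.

Her reading is sound, and 0.5 mM was a suitable concentration.

Flat curves at low potassium can mislead when the protein adds very little uptake even in its normal form. Full-length hERG is such a case, probably because it needs depolarisation to open and the yeast membrane is strongly negative. At 1 mM or less, its functional and dead alleles both fail. The remedy is to select just below the concentration at which empty vector starts growing, often around 5–10 mM. Experience with hERG is mixed across laboratories, so anyone using it should check that range with both controls.

HvHAK1 is a high-affinity transporter, suited to collecting scarce potassium, and the unmutated construct grew in her selective medium. The cause of that problem is absent. Raising the potassium would only bring the host closer to growing unaided.

She can finish the analysis in the ordinary way.

1. Subtract the medium blank from each reading, and fit the slope of ln(OD) against time over the growth phase. Use a comparable interval for the flat cultures.
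2. Subtract the empty-vector rate from each construct's rate at 0.5 mM.
3. Divide each difference by the corresponding difference for unmutated HvHAK1. This places empty vector at zero and the normal transporter at one.
4. Report the 100 mM rates alongside these scores. Their similarity argues against toxicity or unhealthy cultures as the reason for the three failures.
5. Repeat with independent transformants, keeping the same washing procedure and both controls on every plate.

The three alleles can be reported as failing to support growth at 0.5 mM KCl. Growth alone does not say whether they are defective in transport, folding or delivery to the membrane, so she should leave the mechanism open. Her medium needs no change.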